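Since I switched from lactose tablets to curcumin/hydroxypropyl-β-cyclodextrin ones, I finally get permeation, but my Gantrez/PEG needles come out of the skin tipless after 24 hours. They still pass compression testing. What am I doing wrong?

Probably nothing in your moulding. Tablets rich in this cyclodextrin can make swollen Gantrez/PEG needles shed tips, at least in blends containing carbonate. The mechanism is uncertain, and dry compression testing can't predict it.

Keep the tablet, since it delivers, and try PVA/PVP needles, which tolerate it better. Cast 15% PVA (85 to 124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, dry, then crosslink at 130 °C for three hours.

Compare both gels under lactose, cyclodextrin-only and curcumin tablets on the same skin for 24 hours. Use minimal, measured wetting liquid, loosen the edges with buffer and lift straight up. Gel fragments in the holes confirm tearing, while damage only with cyclodextrin implicates the excipient.

Also soak a spare Gantrez array overnight in buffer. If its tips dissolve, check your cure, usually 80 °C for 24 hours.

If you must keep Gantrez, test shorter wear or omitting any carbonate. Retained tips contain curcumin, so they can inflate skin deposition figures.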